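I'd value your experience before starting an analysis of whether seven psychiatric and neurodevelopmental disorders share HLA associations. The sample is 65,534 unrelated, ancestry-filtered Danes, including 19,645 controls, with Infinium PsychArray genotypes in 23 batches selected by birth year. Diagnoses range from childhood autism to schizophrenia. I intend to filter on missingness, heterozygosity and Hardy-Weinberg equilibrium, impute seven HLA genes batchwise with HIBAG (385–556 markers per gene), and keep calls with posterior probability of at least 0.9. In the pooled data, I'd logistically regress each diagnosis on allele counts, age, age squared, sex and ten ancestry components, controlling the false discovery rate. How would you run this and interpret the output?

From collection through storage, extraction and hybridisation, a participant's DNA keeps the same HLA genotype. What can change is its readability, since older material may fragment and lose marker calls. Because batches follow birth year, and autism and schizophrenia fall in different birth cohorts, calling differences could track diagnosis.

Several things limit that risk. With a fixed model, HIBAG predicts each person independently, so batchwise processing adds no differences of its own. Hundreds of partly redundant markers buffer scattered failures, poor samples are removed, and the age terms absorb smooth birth-year trends. A false odds ratio of 1.2 would require roughly a 20% relative distortion in allele frequency between cases and controls after adjustment. That is unlikely for common, confidently called alleles, though possible for a rare allele dependent on one marker.

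Shared controls and comorbid cases also correlate the results. A chance dip in an allele's control frequency nudges all seven estimates together, which matters when judging weak similarities.

The plan is sound to run as described. Use one model throughout, tabulate call retention and control allele frequencies by batch, and confirm hits with batch adjustment and a different posterior cutoff. The estimates should barely move. Control the false discovery rate across alleles and disorders, and report per-copy odds ratios with intervals. Judge sharing by comparing effects while allowing for overlapping participants, since significance in only one disorder does not establish specificity. Expect any associations to be modest, and treat them as marking HLA haplotypes until conditional analyses narrow them down.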